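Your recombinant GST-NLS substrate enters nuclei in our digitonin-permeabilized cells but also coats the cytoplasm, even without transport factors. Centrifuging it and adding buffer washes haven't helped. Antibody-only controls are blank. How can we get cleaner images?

The substrate is most likely binding residual cytoplasmic structures, perhaps through its basic NLS, helped by GST dimerization. I'd start with a trace of detergent and less substrate. Your blank controls exclude antibody background, and the failed spin makes large aggregates unlikely.

1. Block nonspecific sites. Include 0.01% Triton X-100 in the transport mix, which can suppress sticking while sparing the nuclear envelope. Dilute accurately, since higher doses open nuclei. Alternatively, incubate permeabilized cells with 10 mg/mL BSA in transport buffer for 10 minutes, and keep it in the reaction.
2. Reduce excess substrate. Try 0.1, 0.25 and 0.5 µM with transport factors held constant. If you use purified importins, preincubate the substrate with a slight excess of importin alpha and beta for 15 minutes on ice to cover the NLS.
3. Disrupt charge interactions. After import, wash twice for two minutes in cold buffer containing 250 to 300 mM potassium acetate. Do this before fixation, which locks bound substrate in place. Including 0.1 mg/mL tRNA during import may also help, provided nuclear uptake holds up.
4. Check for small oligomers if the coating looks punctate. These survive centrifugation, so try a fresh aliquot or collect the dimer peak by gel filtration.

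The quickest test is to compare your current conditions with Triton, BSA, lower substrate and the salt wash separately, each with and without transport factors. Keep exposures identical, and combine whichever changes dim the cytoplasm while preserving factor-dependent nuclear signal. Triton tolerance may vary between cell lines, so confirm that nuclei still exclude fluorescent 70 kDa dextran under the final conditions. An antibody to a nuclear protein such as PARP, applied without detergent, should also stay out, yet stain a 0.25% Triton control. If nuclei leak, reduce the Triton or use BSA. Stopping at 10 to 15 minutes may improve contrast too.

Include plain GST at the same molar concentration if you have it. A clean result implicates the NLS, whereas similar coating points to the tag. If background persists, switch to a monomeric substrate such as MBP-GFP-NLS, or try importing in cytosol, whose proteins compete for sticky sites.

For quantification, some remaining coating is tolerable. Measure nuclear intensity in a confocal midsection, keeping the mask inside the rim, and subtract the matching control without transport factors.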